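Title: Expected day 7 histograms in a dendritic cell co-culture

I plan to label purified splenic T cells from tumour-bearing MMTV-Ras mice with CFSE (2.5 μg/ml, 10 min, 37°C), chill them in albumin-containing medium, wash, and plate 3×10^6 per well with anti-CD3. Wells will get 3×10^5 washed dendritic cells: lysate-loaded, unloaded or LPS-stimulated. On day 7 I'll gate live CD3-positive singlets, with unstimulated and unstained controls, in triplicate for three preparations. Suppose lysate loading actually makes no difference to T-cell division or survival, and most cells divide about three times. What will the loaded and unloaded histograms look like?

CFSE binds covalently to cellular proteins and is shared approximately equally between daughter cells, so three divisions leave about one eighth of the undivided signal.

Unequal starting brightness could mimic a proliferation difference, but imitating one extra division would require a twofold offset. Here the T cells are labelled, quenched and washed before being distributed, so both conditions start from the same pool. Substantial dye is lost during the first day or so through efflux and protein turnover, but washed, lysate-loaded dendritic cells are very unlikely to change that loss by anything near twofold. The day 7 unstimulated cells provide the appropriate undivided reference.

Fading into autofluorescence is also unlikely. This dose is about 4.5 μM, which normally leaves three divisions well above the unstained control after a week.

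The loaded and unloaded histograms should therefore essentially overlap. Each should have its main peak at roughly one eighth of the day 7 undivided intensity, about 0.9 log units lower, with neighbouring peaks or shoulders at one quarter and one sixteenth, and perhaps a small undivided population. Division indices should agree within replicate scatter, with the shared proliferation driven by anti-CD3 and dendritic cell costimulation.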